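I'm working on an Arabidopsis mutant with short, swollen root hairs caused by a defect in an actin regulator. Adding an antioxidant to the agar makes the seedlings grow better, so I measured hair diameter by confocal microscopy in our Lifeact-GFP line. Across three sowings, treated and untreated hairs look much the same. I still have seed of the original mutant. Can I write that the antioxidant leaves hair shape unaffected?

Sow that original seed first. Lifeact changes actin dynamics and might already have narrowed the hairs, concealing a response. This concern comes from one yeast mutant and needs testing in your plants. Grow tagged and untagged mutant and wild type side by side, with and without antioxidant, and measure diameters in brightfield. Per sowing, take untreated minus treated diameter, then subtract the tagged response from the untagged response and give a confidence interval. If tagging changes starting diameter or response, trust the untagged line. If clearly swollen untagged hairs also fail to respond, the reporter isn't responsible.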